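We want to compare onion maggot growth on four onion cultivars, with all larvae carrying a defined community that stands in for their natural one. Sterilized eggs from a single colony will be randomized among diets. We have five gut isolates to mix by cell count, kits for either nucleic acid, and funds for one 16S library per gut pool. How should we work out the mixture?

Genetic differences among larvae would be a common concern, but randomizing eggs from one colony deals with that.

The delicate step is translating a sequence profile into numbers of bacteria. Such translations assume a fixed exchange rate between molecules and cells, and where the rate varies, the molecule-rich members get too large a portion.

With RNA it varies a great deal, and your top genus could swamp the inoculum. Larvae might then struggle on every cultivar, and you could mistake bacterial harm for plant resistance.

Spend your libraries on DNA. The very strains that sustain larvae at DNA-derived ratios can, at RNA-derived ratios, leave fewer alive than sterile rearing does. Extract with bead beating, and express each member's mean abundance as a fraction of the five combined. Mix equally dense suspensions in those fractions. Set the dose from plate counts of the natural substrate; 1 mL at 10^7 CFU/mL per 100 eggs is a reference point. Other labs report mixed outcomes, so check survival and weight against natural-community and germ-free dishes on your standard diet before comparing cultivars.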